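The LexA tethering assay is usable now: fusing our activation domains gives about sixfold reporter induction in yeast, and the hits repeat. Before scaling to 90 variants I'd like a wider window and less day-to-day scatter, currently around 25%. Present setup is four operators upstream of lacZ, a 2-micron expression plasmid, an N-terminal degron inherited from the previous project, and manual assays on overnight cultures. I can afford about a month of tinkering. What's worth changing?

I'd change the plasmid and the culture routine first, since variable 2-micron copy number and overnight growth probably cause most of the scatter.

1. In week one, dilute overnights to an OD600 of about 0.1 and harvest at 0.5 to 0.8. Move to a 96-well kinetic ONPG assay with three independent transformants per construct.
2. Meanwhile, clone the fusion under the ADH1 promoter in a CEN vector, with and without the degron. Removing it may raise the signal and stops turnover complicating your comparisons, though strong activators may become toxic. Besides lowering protein levels, a degron can empty operators by removing bound protein. That matters only if your fusion dissociates slowly and the sites aren't saturated, so it may show more at CEN levels. If the stable version is toxic, use a weaker promoter.
3. In weeks two and three, compare these with your current setup using LexA alone and a weak, medium and strong activator. If the signal is low, try eight operators. If the background is high, integrate the reporter if it is on a plasmid, or use a quieter core promoter.
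4. In week four, repeat the best combination on three separate days, then freeze the design. Scatter of 10 to 15% is a reasonable target.

Put LexA alone and a reference activator on every plate, and normalise to the reference. If scatter persists, integrate the fusion too. With easy access to a cytometer, a fluorescent reporter is worth the swap. Tag the fusions or use anti-LexA so you can distinguish weak variants from poorly expressed ones.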